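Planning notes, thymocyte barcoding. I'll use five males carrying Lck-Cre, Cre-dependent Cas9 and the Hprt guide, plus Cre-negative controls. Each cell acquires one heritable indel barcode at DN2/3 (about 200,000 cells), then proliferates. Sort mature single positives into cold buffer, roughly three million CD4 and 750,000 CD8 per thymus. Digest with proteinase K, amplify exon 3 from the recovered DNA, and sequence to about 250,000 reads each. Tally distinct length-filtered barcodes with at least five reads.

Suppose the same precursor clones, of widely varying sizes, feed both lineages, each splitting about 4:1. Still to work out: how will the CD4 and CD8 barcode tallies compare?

The obvious difference between your samples is that the CD4 tube holds four times as many cells, so it could reveal more barcodes just by sampling the clones more fully. Whether it does depends on which runs out first, cells or reads. Five reads in 250,000 is a frequency of one in 50,000, equivalent to about 60 CD4 cells or 15 CD8 cells. A clone splitting 4:1 has the same frequency in both tubes and therefore the same expected read count. Clones small enough to miss the CD8 lineage by chance sit well below the cutoff in CD4 too.

That cancellation could fail if few genomes reach the PCR, because the CD8 sample would hit a bottleneck first. With one Hprt copy per male cell, even 30% recovery leaves about 225,000 CD8 templates, or four or five for a barcode at the cutoff. This adds scatter, pushing some borderline barcodes above the line and others below it. Substantial dropout would need the input to fall to a few tens of thousands of templates or fewer, which is unlikely unless you amplify only a small aliquot.

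I also considered that Cas9 repair repeatedly produces the same indels, so 200,000 precursors will yield far fewer than 200,000 distinct sequences. This merges unrelated clones, but it merges the same ones in both lineages, so it lowers both tallies without favouring either.

You should expect roughly equal CD4 and CD8 tallies, with a ratio near one and no fourfold CD4 excess. The abundant barcodes will be shared at similar frequencies, and most mismatches will lie near the five-read cutoff. Amplify most of the recovered DNA, keep read depths matched, and use the Cre-negative controls to identify error sequences. Report the tallies as detectable barcode diversity, since they will undercount precursor clones.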